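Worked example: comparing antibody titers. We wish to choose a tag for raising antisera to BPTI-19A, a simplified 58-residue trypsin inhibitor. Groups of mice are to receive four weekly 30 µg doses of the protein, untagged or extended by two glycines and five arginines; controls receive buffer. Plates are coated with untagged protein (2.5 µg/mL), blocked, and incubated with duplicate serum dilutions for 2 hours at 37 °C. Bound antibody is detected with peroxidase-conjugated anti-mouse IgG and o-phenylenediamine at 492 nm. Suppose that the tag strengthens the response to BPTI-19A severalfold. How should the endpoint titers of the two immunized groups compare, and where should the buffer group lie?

The tagged group should have endpoint titers severalfold higher than the untagged group, and the buffer group should lie at assay background, with no measurable titer.

The endpoint is the greatest dilution that still gives a signal above the cutoff, so severalfold more antibody tolerates roughly severalfold more dilution. Some mice might also make antibodies to the arginine tag, but could these distort the comparison? They would need the tag on the plate to bind, and every well carries untagged protein. Both groups are therefore measured against BPTI-19A itself, which is exactly what the antisera are wanted for. Buffer-treated mice never met the antigen and contribute only nonspecific binding.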